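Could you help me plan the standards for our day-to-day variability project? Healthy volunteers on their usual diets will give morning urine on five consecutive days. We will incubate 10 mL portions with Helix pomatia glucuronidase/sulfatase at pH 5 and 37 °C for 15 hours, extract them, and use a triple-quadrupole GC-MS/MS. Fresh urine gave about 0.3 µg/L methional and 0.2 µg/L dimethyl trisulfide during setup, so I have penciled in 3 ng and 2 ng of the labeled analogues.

Your setup values come from fresh urine, but the project samples will be digested. Although neither molecule looks like a candidate for conjugation, expect the snail preparation to raise methional about tenfold and dimethyl trisulfide about fifteenfold. A more selective detector will not correct the resulting mismatch with your standards.

First, multiply each fresh concentration by the urine volume and the expected rise. That gives about 30 ng of each label per 10 mL. Add them once incubation has finished, and keep the weaker mixture for fresh samples.

Next, build curves covering analyte-to-label ratios of 1:5 to 5:1. Digest urine from several volunteers separately, inspect the transitions for new interferences, and adjust each spike toward 1:1. This check matters because the multipliers have limited support and people differ widely. Reserve urine for repeats.

If a rise looks odd, run an enzyme-free incubation, an enzyme blank and a digest with azide. In the paper, call the gain material released or formed by treatment, as its source is unidentified.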